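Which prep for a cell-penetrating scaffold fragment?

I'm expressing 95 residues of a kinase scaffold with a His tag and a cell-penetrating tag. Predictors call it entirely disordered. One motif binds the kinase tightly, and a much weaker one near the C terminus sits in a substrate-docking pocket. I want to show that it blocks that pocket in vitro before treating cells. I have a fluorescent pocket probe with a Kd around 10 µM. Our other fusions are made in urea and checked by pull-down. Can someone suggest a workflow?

Leave out the urea. Despite the prediction, local structure may arrange your motifs for simultaneous binding, and it may not recover on dialysis. The tight motif would still give you a convincing pull-down even if most pocket blocking were gone.

1. Lyse cold with lysozyme in 50 mM phosphate at pH 8, 300 mM NaCl and 10 mM imidazole. Wash the nickel resin with 20 mM imidazole in that buffer and elute with 250 mM. Avoid denaturants and heat throughout, including storage.

2. Make two controls identically, one without the weak motif and one with the anchor inactivated.

3. Measure overall affinity at equilibrium in solution. Washing exaggerates differences in dissociation rate.

4. Measure pocket occupancy by competition polarization. Determine the probe's Kd for each kinase batch. At your affinity, start with 1 µM probe and 4 µM kinase, and titrate the fragment.

5. Fit the competition constant, Kc. Call total kinase P, total probe L and total fragment C, and obtain bound probe B by calibrating against free and saturated probe signals. Free kinase is R = Kd × B/(L − B), bound fragment is X = P − B − R, and Kc = R × (C − X)/X.

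6. Compare the constants. Good cooperation puts Kc near the fragment's overall dissociation constant and makes the deletion bind more weakly. A much higher Kc, with little effect of deletion, suggests that the anchor is working mostly alone. A general shortage of active protein would weaken all measurements similarly.

7. If you must denature, compare the product with a small native batch in the competition assay. Check intact mass too, since clipping your C-terminal motif would look similar.

This advice rests on limited evidence, and step 7 will show whether your fragment is sensitive. Denaturation reportedly improves uptake, and chaperones might refold the fusion inside cells, but that needs testing and cannot rescue your plate assay.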